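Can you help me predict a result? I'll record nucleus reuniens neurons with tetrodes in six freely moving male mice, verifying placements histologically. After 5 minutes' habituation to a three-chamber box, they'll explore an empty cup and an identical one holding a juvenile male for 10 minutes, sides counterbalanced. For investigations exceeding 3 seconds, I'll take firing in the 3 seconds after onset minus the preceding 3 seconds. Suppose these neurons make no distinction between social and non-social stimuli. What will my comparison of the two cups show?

If you ended up wrongly reporting social coding, the likeliest route would be movement, which neither histology nor counterbalancing checks. Your subtraction compares approach with investigation, so a mouse that hurries towards the juvenile and then stops could give a different firing change in a speed-sensitive neuron.

For that to matter, though, the cups would need to produce consistently different decelerations, and the sampled neurons would need substantial speed sensitivity in a consistent direction. Both kinds of event involve a short approach to an identical cup followed by at least three seconds of investigation. Most of the movement change is therefore shared, and I'd expect the remainder to be small against the variability in firing. You can check this by comparing speed around onset in your video.

The mice will probably also investigate the juvenile more often and for longer. Fixed windows and per-bout averaging keep that from inflating the response, although the empty-cup estimate will be noisier.

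You should see similar baseline-subtracted firing for the two cups, with a paired difference near zero. Firing may rise or fall at both as investigation begins, and a few units will appear selective by chance, even while the mice clearly prefer the juvenile.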